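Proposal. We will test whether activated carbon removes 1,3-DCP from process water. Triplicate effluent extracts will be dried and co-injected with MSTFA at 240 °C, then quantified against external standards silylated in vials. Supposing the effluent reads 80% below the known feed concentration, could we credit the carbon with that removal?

Review. The calculation assumes that forceful conditions complete a reaction. Yet product often declines beyond an optimum as competing processes take over. In yeast, two strong DNA nicks can add fewer gene copies than an unequal pair, possibly by obstructing repair.

Here heat probably expels MSTFA, which boils near 130 °C, before it finishes reacting. Samples would suffer while the standards would not, so you would overstate removal.

Co-injection can respond best near 100 °C, and even there converts and transfers only about half of this analyte or less. Findings differ among laboratories, so compare raw areas from 50 to 250 °C, with four replicates per setting. Then add labelled 1,3-DCP before extraction, co-inject the standards too, and measure feed and effluent alike.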